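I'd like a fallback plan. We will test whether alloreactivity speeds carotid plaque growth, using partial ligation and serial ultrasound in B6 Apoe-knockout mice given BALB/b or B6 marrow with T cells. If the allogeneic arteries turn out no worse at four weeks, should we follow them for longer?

Your arms differ in the ancestry of their blood cells as well as in compatibility. When a graft furnishes the lesion's raw material, its inborn resistance can offset the injury it provokes, and waiting won't separate the two.

Macrophages from resistant BALB/b mice might thus hand you a false negative. In diet-fed Ldlr knockouts, these grafts can give smaller plaques than B6 grafts although their T cells promote disease, probably because of donor genetics. Other labs' experience is mixed, and your carotid model needs its own check.

I would next compare BALB/b marrow plus T cells with BALB/b marrow alone, piloting five million of each cell preparation. Masked harm should appear as larger lesions with T cells. Run the equivalent B6 pair concurrently, simply to verify that the increase depends on mismatch, and see whether the marrow-only groups already differ.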